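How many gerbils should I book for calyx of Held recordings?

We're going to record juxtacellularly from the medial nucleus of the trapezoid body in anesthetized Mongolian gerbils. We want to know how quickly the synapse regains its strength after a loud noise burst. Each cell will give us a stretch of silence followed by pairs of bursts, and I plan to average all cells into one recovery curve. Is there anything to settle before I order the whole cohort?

A recovery curve arises when sound pushes synaptic strength below its level in silence and the synapse then climbs back. That starting level is measured while the synapse is already firing spontaneously. In anesthetized mice, calyces with fast spontaneous firing can depress so little during sound that there is hardly any recovery to fit. The pattern may not carry over to gerbils, so look in a few animals first.

Count each cell's spikes in silence to get its spontaneous rate. Take the maximum rate of rise of the extracellular EPSP as strength, and divide its mean over the first burst's last 50 ms by its pre-sound mean. Plot this ratio against spontaneous rate.

If cells depress clearly and similarly at all rates, average them as planned. If mainly the quiet ones depress, a grand average will dilute your signal, so fit them separately, trying 20 Hz as a first boundary. If even quiet cells barely change, check hearing and evoked firing rates. Then size your order by the number of clearly depressing cells that each gerbil yields.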